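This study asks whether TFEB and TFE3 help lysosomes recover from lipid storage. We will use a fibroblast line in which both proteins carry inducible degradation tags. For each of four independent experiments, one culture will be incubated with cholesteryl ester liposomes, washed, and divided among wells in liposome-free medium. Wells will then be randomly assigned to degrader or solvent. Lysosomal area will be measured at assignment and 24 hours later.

Loading ends before the factors are depleted, and both arms come from one washed culture. They therefore start with the same internal lipid load.

Unequal delivery becomes a concern when cells already lack TFEB and TFE3 during exposure. Such cells can take up less even when fed, and so appear protected. Reports of that deficit are mixed, and anyone using that order of treatment should check uptake before choosing doses. Here, depletion cannot affect a delivery step that has already finished, so we will use one liposome dose and compare the arms directly.

An analyst blinded to treatment will segment lysosomes with fixed settings. For each experiment, we will average the wells within each arm and calculate the degrader-minus-solvent difference in area at 24 hours. We will report the mean difference, its 95% confidence interval and a paired t test across experiments. Immunoblots will verify depletion, and viability will be recorded.

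We will not adjust for lipid remaining at the endpoint, because clearance is part of recovery. Larger lysosomes after depletion will support a role after uptake.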